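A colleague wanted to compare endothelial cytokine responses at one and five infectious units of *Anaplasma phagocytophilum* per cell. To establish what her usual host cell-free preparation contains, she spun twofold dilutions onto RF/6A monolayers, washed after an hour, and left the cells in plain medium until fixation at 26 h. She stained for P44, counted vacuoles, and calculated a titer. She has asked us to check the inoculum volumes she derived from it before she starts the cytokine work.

Repeat the titration with chloramphenicol added to every well at 16 h, at 105 µM (34 µg/ml), and left on until fixation. Vacuoles in RF/6A cells start releasing bacteria at about 18 h. By 26 h, many primary vacuoles have emptied and small secondary ones have appeared, so one vacuole no longer represents one infectious unit. Release requires bacterial protein synthesis, which the drug stops.

Her titer could be roughly fourfold too low, making both doses several times higher than intended. That figure is too rough to serve as a correction factor.

She should use a fresh preparation immediately, fix at 24 to 26 h, and count vacuoles positive for both DAPI and P44. She should average four 40× fields per dilution, using wells with fewer than 50 vacuoles per field, and confirm that counts halve with each dilution.

Infectious units/ml = mean count × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

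Each volume she needs is then the desired dose per cell multiplied by the cell number and divided by this titer. The cytokine cultures receive no drug.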